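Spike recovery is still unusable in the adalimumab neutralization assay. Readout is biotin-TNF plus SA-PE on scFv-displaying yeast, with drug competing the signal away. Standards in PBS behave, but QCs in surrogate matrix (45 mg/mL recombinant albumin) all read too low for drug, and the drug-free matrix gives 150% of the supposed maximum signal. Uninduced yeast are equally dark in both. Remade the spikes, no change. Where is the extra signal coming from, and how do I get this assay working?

The extra signal is most likely an albumin effect on the assay. Near-physiological albumin (yours is about 680 µM) can raise the SA-PE signal of displayed binders, so your PBS maximum is too low and the QCs appear to contain less drug. Dark uninduced yeast argue against general stickiness but miss this effect, which depends on target binding. The mechanism is uncertain, though albumin may be keeping dilute TNF off the plastic.

Prepare standards, blanks and QCs in the same matrix lot, and normalize to drug-free matrix. Dilute TNF in low-bind tubes with 0.1% BSA from the first step, then retitrate it in matrix and work around its EC50 to EC70, since excess TNF costs sensitivity.

To find the cause, run drug-free samples at 0, 1, 5, 15 and 45 mg/mL albumin. Include an unrelated TNF binder without albumin affinity throughout, since a shared rise points to the assay rather than your scFv:

- A rise that is nearly complete by 1 mg/mL indicates adsorption, and carrier in every diluent should close the gap.
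- A continuing climb suggests crowding or stabilization of TNF trimers. Keep final albumin identical in every well.
- If the rise disappears with dialysed albumin or another supplier's, suspect an additive or contaminant and change stocks.

Aim for 80 to 120% recovery at low, middle and high QCs. If they still fail, dilute standards and samples five- to tenfold in carrier buffer, sensitivity permitting. Before moving to real samples, check recovery and dilution linearity in several individual sera, because albumin alone may not mimic them.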